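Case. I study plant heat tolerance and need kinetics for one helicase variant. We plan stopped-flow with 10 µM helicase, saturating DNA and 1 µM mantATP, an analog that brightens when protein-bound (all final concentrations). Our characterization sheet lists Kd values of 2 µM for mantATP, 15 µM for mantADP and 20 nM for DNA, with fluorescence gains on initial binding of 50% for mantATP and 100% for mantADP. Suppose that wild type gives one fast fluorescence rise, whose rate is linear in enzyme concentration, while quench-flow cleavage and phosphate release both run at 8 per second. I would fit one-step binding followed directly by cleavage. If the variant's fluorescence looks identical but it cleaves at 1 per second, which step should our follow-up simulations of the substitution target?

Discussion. The first question is whether one fluorescence rise is compatible with cleavage at all. Bound mantADP is brighter than bound mantATP, so a second rise might be expected at 8 per second. However, 10 µM enzyme binds about 82% of the mantATP, giving a 41% gain, and about 39% of the mantADP, giving a 39% gain. If product binding equilibrates quickly, brightening and dissociation almost cancel. The missing phase therefore needs no special mechanism, although the cancellation should weaken at other enzyme concentrations.

Could the variant instead release products slowly? With enzyme in tenfold excess, quench-flow reports a single turnover and counts bound product too, so slow release alone should not delay cleavage. Retained mantADP should also cause a fluorescence overshoot. Weaker nucleotide binding conflicts with the identical rise, and DNA is saturating.

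That places the defect after initial binding and no later than cleavage. As a matter of general helicase knowledge, the motor domains usually close around ATP before hydrolysis. The linear concentration dependence might seem to exclude such a step, but it describes only the fast binding phase. Would slow closure necessarily produce its own signal? If closure runs at 8 per second and cleavage and release follow quickly, the closed state never accumulates, however bright it is. The signal again passes from 41% to 39%, while cleavage and phosphate release both report the closure rate.

Slowing closure to 1 per second thus reproduces the variant just as well as slowing chemistry does. The proposed fit would succeed in either case, with a real risk of directing bond-cleavage simulations at a defect in domain motion.

It is fairly certain that these data cannot identify the target, so the simulations should wait for a direct comparison of closure. Measure it in both proteins by stopped-flow with an interdomain FRET pair, using a nonhydrolysable analog that supports wild-type closure so that the closed state can accumulate. Markedly slower or less complete closure in the variant would direct the simulations to domain closure, whereas equally fast and complete closure would favour chemistry.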